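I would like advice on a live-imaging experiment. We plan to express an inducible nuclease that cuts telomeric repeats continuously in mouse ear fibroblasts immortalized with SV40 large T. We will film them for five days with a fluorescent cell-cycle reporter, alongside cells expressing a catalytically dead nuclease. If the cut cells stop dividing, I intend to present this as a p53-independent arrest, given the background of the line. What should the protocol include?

The usual approach is to let large T stand in for a p53 knockout, and its flaw is that damaged large T cells can still switch on p53 targets. When TRF2 is deleted in such mouse fibroblasts, Cdkn1a is among the top induced genes, the wider target set goes up, and the cells stop proliferating. Continuous telomere cutting is a different insult, but I would lean toward expecting induction there too. Your movies alone will not reveal it, so add these steps.

1. Plate sister cultures for RNA in triplicate, covering active nuclease, dead nuclease and uninduced cells. Give the dead-nuclease cells the same inducer. If Cre is part of your switch, include Cre-only cells.

2. Confirm that cutting works, for example by staining for 53BP1 foci at telomeres.

3. Harvest while those foci are present, within the period in which you will score arrest. A sample taken after the damage has cleared could miss the response.

4. Measure Cdkn1a, Mdm2 and Gdf15 by quantitative PCR, normalize to references that are stable across your conditions, and compare with both undamaged groups. This is the measurement on which your interpretation most depends. If you are sequencing RNA anyway, you can test the Hallmark p53 set for enrichment and inspect those three genes.

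5. Read the genes together. A joint rise means that you cannot treat the line as p53-null, although it proves neither that p53 is fully active nor that p53 causes the arrest. If they stay flat despite confirmed cutting, move questions about the p53 response into primary fibroblasts.

Go ahead with filming and collect the RNA in the same run. If the three targets rise, drop "p53-independent" and describe the result as an arrest accompanied by induction of p53 target genes.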